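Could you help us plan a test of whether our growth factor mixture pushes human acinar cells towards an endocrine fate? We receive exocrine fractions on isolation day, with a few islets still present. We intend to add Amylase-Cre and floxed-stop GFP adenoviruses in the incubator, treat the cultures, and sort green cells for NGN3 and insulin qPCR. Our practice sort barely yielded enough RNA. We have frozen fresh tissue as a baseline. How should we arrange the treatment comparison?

Start by improving the labelling, since every downstream measurement depends on it. In the incubator, acinar cells lose Amylase promoter activity just when you need it to drive Cre. Refrigeration holds their differentiated state long enough for an extended virus exposure.

Wash fresh clusters twice in PBS and put them in cold, serum-free Advanced RPMI with antibiotics. Add 100 infectious units of each virus per cell and leave them at 4°C overnight. Next morning, wash and move them to 37°C with 5% fetal bovine serum. Allow about five warm days for GFP, and budget for under a third turning green. The evidence is modest, so check the gain against warm exposure within one donor.

Split each labelled preparation into mixture and vehicle arms with identical cold histories. Several cold days can raise NGN3 severalfold and damage residual islets, so your fresh baseline alone could make storage look like a treatment effect. Verify acinar specificity early, include reporter-only and constitutive GFP wells, and compare sorted cells between arms, paired by donor.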